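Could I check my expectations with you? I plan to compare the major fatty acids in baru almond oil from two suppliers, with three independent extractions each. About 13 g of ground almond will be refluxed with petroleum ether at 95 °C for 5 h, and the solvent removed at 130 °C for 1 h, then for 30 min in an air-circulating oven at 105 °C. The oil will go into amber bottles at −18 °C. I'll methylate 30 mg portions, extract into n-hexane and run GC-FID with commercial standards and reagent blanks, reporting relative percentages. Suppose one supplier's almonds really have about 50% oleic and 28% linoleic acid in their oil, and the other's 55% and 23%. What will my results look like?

You should get close to the true values: about 50% oleic and 28% linoleic acid for one supplier, and 55% and 23% for the other. Replicate extractions will probably agree to within roughly a percentage point, so the suppliers should separate clearly.

The step I pause over is the heating, since linoleic acid oxidises much faster than oleic. Could you lose enough to shift the profile? During reflux, the oil is in boiling solvent under a blanket of vapour, with little oxygen available. The real exposure is the hour at 130 °C and the half hour in the oven. That could raise the peroxide value, but changing the bulk composition takes a lot of oxidation. One percentage point of linoleic acid is roughly 35 mmol per kilogram of oil, equivalent to a peroxide value of around 70 meq/kg if it all accumulated as hydroperoxide. That would be badly rancid oil, and I wouldn't expect it from 90 minutes of heating several grams of an oleic-rich oil containing its natural tocopherols.

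So any loss is probably a fraction of a point, and it would push both suppliers in the same direction, against a gap of five points. Your chromatograms will show oleic as the largest peak and linoleic as the second, with oleic-to-linoleic ratios near 1.8 and 2.4. The procedure is fine for this comparison.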